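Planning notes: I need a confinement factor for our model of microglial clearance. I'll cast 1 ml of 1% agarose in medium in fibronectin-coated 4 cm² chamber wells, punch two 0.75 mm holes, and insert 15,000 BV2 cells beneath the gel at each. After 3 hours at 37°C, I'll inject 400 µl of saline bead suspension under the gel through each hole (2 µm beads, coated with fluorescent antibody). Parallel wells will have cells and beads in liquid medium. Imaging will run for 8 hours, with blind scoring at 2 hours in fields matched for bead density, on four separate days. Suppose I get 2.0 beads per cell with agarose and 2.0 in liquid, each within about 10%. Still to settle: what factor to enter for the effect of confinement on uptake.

The ratio is 1.0, with an uncertainty of roughly 15%, but it measures confinement only if the gel is pressing on the cells when they meet the beads. The volumes argue against that. One millilitre over 4 cm² makes a gel 2.5 mm thick. Two 400 µl injections add 0.8 ml, enough for a layer 2 mm deep beneath it, whereas a BV2 cell is roughly 10 to 15 µm tall.

Much of that liquid may escape through the holes or around the edges, but just 1% remaining would leave an average gap of about 20 µm. The gel is already hydrated and will absorb little, and once detached and submerged it has almost no effective weight to squeeze the film out. It will probably stay lifted through much or all of the 2 hours before scoring. Both groups would then be taking up beads in liquid, and equal counts would be expected whatever confinement really does. Blind scoring, matched bead density and four repeats cannot correct that.

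I should deliver concentrated beads in a microlitre or two, or deposit them before casting the gel. Confocal z-stacks with a labelled gel should then confirm that the cells stay flattened beneath it from bead contact to scoring.

This experiment gives me no confinement factor, so I will not enter 1.0 as a measured value. The parameter stays undetermined until I repeat the comparison with the gel in contact.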